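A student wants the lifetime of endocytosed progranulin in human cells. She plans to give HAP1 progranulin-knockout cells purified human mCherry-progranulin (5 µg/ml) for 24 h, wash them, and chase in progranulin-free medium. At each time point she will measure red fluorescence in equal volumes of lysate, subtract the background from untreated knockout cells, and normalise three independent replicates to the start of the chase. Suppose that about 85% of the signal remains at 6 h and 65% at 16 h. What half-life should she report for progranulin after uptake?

The assay measures mCherry fluorescence, and mCherry is unusually tolerant of lysosomal acid and proteases. Endocytosed progranulin goes to lysosomes, where it is cleaved into granulins. The tag can be released and keep fluorescing long after the full-length protein has gone, and a lysate reading cannot distinguish free tag from intact fusion.

A bulky tag might also alter uptake or trafficking. Normalising to the start of the chase handles differences in the amount taken up, but even perfectly normal trafficking would leave the readout problem. After 24 hours of loading, much of the starting signal is probably already cleaved mCherry.

The values fit a decay constant of about 0.027 per hour, giving an extrapolated half-life of roughly 26 hours. That describes loss of red fluorescence and probably greatly overestimates the lifetime of intact progranulin.

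She should not report a progranulin half-life from these data. She should give a short pulse of untagged progranulin, sample closely over the first few hours, and immunoblot for the full-length protein and individual granulins, fitting their time courses separately.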